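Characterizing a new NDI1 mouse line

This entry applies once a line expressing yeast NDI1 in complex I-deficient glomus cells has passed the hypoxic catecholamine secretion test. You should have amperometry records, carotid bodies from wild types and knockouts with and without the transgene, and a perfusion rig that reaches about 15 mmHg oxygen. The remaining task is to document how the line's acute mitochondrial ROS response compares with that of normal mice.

1. Target roGFP to the matrix. NDI1 faces this compartment and can switch its hypoxic ROS response from falling to rising. The conventional intermembrane space readout rises in both normal and rescued cells, concealing the switch.

2. Eliminate any coexpressed GFP, since its fluorescence overlaps the sensor's.

3. Track individual cells across the whole exposure so that each supplies its own baseline. Using background-subtracted R = F400/F484, calculate ΔR as R before reoxygenation minus resting R. Oxidation gives a positive value.

4. Wait for recovery, then add 0.1 mM hydrogen peroxide to exclude an unresponsive sensor.

5. Compare signs against transgene-free wild type, because NDI1 can reverse the response despite functioning complex I. Pilot all four genotypes, as this behavior is not widely confirmed.

6. Identify the working enzyme with 1 µM rotenone. The hypoxic increase in NADH autofluorescence should remain only with NDI1.

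7. Log a reversible, NDI1-specific matrix rise as rescue with changed ROS compartmentalization. Do not attribute secretion to ROS on this basis, because the NADH signal is also restored.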